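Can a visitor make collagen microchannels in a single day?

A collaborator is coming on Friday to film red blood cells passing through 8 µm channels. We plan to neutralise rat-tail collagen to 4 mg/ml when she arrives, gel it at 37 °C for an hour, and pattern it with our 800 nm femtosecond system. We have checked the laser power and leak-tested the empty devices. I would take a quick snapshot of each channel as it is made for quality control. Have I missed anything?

Yes, you should make the gels on Thursday. After they set, keep them hydrated for around 24 hours, and only then put them under the laser.

At these widths you are relying on cavitation, so a gas bubble does the work of opening the channel. Hour-old collagen tends to fall shut as the bubble shrinks, and you could lose every lumen. With a day's ageing, your formulation can retain perfusable channels of the size you want. The network probably strengthens in that time, although nobody has pinned down the cause or the shortest adequate delay. You could find your own minimum later by patterning gels of different ages identically and testing flow.

I would also replace the snapshot check, since a channel propped open by gas looks fine even if it is about to vanish. On Friday, set the dose using a spare Thursday gel at the intended depth, write, and budget up to two hours for bubbles to dissolve. Then check the bore with confocal reflectance and run 0.5 µm fluorescent beads through. Add the blood cells once beads reach the outlet.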